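Living things arrive at an experiment already shaped by where they have just been, and a uniform test does not undo that.

Bacteria harvested a doubling or two after inoculation still contain stable proteins from their overnight culture. If the untreated cells happen to inherit a large supply, a treatment that really induces those proteins can seem to raise only their mRNA. This is one possible source of apparent post-transcriptional regulation.

Cereal breeders meet a more helpful version. The fluorescence of frozen and thawed leaves ranks varieties for hardiness better in late winter than just after hardening, although the procedure is identical. Weeks of natural frost may be needed to prepare the photosynthetic membranes.

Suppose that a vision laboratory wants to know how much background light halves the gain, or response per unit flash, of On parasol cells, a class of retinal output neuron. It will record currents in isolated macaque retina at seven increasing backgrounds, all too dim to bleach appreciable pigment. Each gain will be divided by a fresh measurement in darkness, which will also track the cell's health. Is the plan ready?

The yardstick is being remeasured after a different experience each time. Each background stands to the next dark test as the overnight flask does to the bacterial sample, or the winter to the leaf, though the mechanisms differ.

No analogy gives the direction of the error. That comes from retinal physiology: this circuit suppresses faint signals in darkness, and seems to do so less after seeing light. Later dark values can thus inflate the denominator, exaggerating how much the backgrounds reduce gain. They can also make a fading cell look healthy.

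The plan needs revising, because dark gain is nonlinear, slightly below maximal and strongly dependent on earlier light, even without bleaching. The laboratory should measure it at several flash strengths before any background, preferably in fresh tissue, and use only that initial measurement when normalizing to darkness. To follow drift, it should deliver fixed flashes on a faint background, near 0.05 photon activations per rod per second, immediately after the dark measurements and again after each test level.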